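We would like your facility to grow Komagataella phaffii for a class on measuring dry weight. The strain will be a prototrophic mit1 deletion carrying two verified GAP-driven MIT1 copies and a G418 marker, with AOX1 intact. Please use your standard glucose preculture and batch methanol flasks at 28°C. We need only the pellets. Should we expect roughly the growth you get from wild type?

People usually ask first whether an engineered strain has lost its main alcohol oxidase, but yours retains AOX1. What caught my eye was the constitutive promoter on an activator that methanol ordinarily induces. Such replacements hold growth back when they deliver too little regulator to switch on the pathway adequately. That happens with one GAP-driven MIT1 copy, which lowers AOX1 and DAS expression and leaves cells growing slowly and clearing formaldehyde late.

You will have two verified copies, however, and in this species that dosage restores growth in methanol batch culture. It doesn't restore the normal transcriptional response to methanol concentration, but your students will only be weighing cells.

So yes, expect roughly ordinary growth. We will use our standard medium and inoculum, follow optical density as we always do, and pellet the cultures when they reach the usual harvest density.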